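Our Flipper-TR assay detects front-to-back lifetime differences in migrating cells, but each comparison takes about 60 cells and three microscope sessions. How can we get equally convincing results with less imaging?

I'd make each cell's front-minus-back difference more precise, then image fewer cells while keeping three independent preparations, since those are what convince people.

1. Analyse in pairs, if you don't already. One difference per cell cancels much of the variation in staining and lipid composition. Show each preparation's mean too.

2. Size the experiment from existing data. For 80% power, you need roughly eight times the squared ratio of the differences' standard deviation to their mean, plus two. A 0.10 ns difference with a 0.15 ns deviation needs about 20 cells, though day-to-day variation or comparing treatments raises that.

3. Pool photons. Fit one decay per region, aiming for at least 10,000 photons, with fixed rules for region width and focal height. In basal images on glass, the outer 1 to 2 µm reads high at both ends, so use matched regions, about 10 µm deep if the cell allows, to roughly cancel that rim.

4. Find the limiting noise. Compare odd and even frames from the same cells. If they disagree, collect more frames per cell. If they agree, shorten acquisitions and select persistent movers by a preset rule.

5. Share sessions. Run independent cultures in a multiwell dish, stagger the staining and crop the scan to each cell.

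Before switching, repeatedly subsample your old data to eight cells per session and see how often the conclusion survives. If variation between days dominates, three short sessions will serve you better than one long one.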